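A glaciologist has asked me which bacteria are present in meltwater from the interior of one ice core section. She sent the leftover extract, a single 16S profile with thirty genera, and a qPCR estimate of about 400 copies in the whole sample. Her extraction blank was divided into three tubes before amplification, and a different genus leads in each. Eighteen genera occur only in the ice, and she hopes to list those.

The three blank reactions disagree about their top genus, so I have no dependable contaminant to measure against. Reagent templates near or below one copy per PCR turn up haphazardly, and with only 400 copies, her eighteen genera could be such accidents.

Had one contaminant dominated throughout, I would use its level in the ice, accepting genera above it, rejecting those under a fifth of it, and calling the remainder likely if absent from the blanks. Instead, I'll amplify several fresh aliquots alongside controls and keep only genera that recur without the controls explaining them.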